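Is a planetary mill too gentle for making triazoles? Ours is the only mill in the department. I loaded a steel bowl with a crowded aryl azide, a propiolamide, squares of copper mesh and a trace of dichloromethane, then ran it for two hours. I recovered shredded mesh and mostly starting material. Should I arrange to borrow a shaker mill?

Try one equivalent of sodium ascorbate and 6–8 h of actual milling first. A reductant seems pointless with metallic copper, but it can raise the yield substantially, possibly by releasing Cu(I) from surface oxides. A brief run without it can underestimate mesh severalfold.

After confirming that your azide tolerates heat and impact and contains no sodium azide, run small matched loads with and without ascorbate. Check NMR conversion against an internal standard at 3, 6 and 8 h, continuing while it climbs. The evidence is narrow, so let that comparison set the timing for your mill.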